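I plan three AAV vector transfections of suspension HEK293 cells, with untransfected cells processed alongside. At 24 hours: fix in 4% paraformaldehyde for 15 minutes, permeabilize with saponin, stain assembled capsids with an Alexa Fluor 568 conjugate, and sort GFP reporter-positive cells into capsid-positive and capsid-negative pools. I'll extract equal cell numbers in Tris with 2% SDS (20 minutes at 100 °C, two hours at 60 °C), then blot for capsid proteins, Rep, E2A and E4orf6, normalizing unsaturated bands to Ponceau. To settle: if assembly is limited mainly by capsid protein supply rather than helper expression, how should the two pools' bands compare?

I first wonder whether fixed protein will come back out in proportion to its abundance. Four percent formaldehyde is about 1.3 M, a large excess, and tightly packed capsid subunits could become crosslinked and disappear from the monomer bands. However, fixation lasts only 15 minutes, and boiling followed by two hours in warm Tris and SDS should reverse much of it. A million cells contain roughly 150 μg of protein, binding about 0.2 mg of SDS, against 2 mg in 100 μL of buffer. Erasing a fivefold VP difference would require fivefold poorer recovery from positive cells, which seems unlikely after this treatment.

Next I ask whether the stain finds the capsids. At roughly 10,000 to 100,000 capsids per producing cell, a million cells hold up to 10¹¹ particles, against about 4 × 10¹² molecules in a microgram of antibody. That is ample for detection. Access is less certain, because capsids assemble in the nucleus and saponin opens nuclear membranes less readily than plasma membranes. Still, formaldehyde and saponin commonly permit nuclear staining for flow cytometry. I would keep saponin present during staining and look at a few cells to confirm nuclear signal.

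Could the sort run short of material? A 15 μg lane needs roughly 100,000 cells. Even if only 5% of events qualify, sorting 5,000 per second yields a million in a little over an hour, and fixation prevents further assembly during the wait.

If capsid protein supply is limiting, I expect clearly stronger VP1, VP2 and especially VP3 bands in the capsid-positive pool, with weak or absent bands in the negative pool. E2A and E4orf6 should be broadly similar between pools, and untransfected cells should lack the specific bands. Rep may be similar or partly track VP if they share a plasmid. That pattern would support the hypothesis, while raising VP expression would test causation.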